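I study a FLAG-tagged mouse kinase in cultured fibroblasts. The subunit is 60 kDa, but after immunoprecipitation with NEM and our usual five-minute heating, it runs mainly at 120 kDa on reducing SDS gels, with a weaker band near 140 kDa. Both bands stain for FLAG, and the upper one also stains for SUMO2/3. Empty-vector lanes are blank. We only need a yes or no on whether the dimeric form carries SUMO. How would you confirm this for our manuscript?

Keep your present sample preparation and confirm that the signal is specific. An oligomer that survives SDS can hide SUMO from antibodies, so a blank SUMO blot would have called for prolonged incubation in 2× SDS loading buffer to release monomers. Your intact dimer already gives a signal, and you only need to establish its presence. Extended heating is unnecessary for that purpose.

1. Prepare fresh lysates from kinase-expressing and empty-vector cells with NEM present, and immunoprecipitate with anti-FLAG as before.
2. Wash the beads stringently, then exchange them into SUMO protease buffer without NEM. Residual NEM would inactivate the protease.
3. Divide the kinase beads equally. Incubate one half with a SUMO protease, such as the SENP2 catalytic domain, following the supplier's instructions. Incubate the other half in buffer alone. Treat a known SUMO2/3 conjugate in parallel to show that the enzyme works.
4. Add your normal reducing sample buffer and heat for the usual five minutes.
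5. Run the samples on a gel that separates 120 from 140 kDa well. Probe for FLAG and SUMO2/3, preferably in two fluorescence channels on one membrane, so that you can see whether the bands coincide.
6. Compare the halves. The 140 kDa band should stain with both antibodies in the mock-treated sample and disappear or weaken with protease, while the 120 kDa FLAG band remains. Loss of both bands would suggest degradation or poor recovery.
7. Repeat with an independent culture.

If you see that pattern, report that the SDS-resistant dimeric form carries SUMO2/3. The shift of about 20 kDa is consistent with one attached SUMO. Keep the claim qualitative, since these blots do not establish what fraction of subunits is modified.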